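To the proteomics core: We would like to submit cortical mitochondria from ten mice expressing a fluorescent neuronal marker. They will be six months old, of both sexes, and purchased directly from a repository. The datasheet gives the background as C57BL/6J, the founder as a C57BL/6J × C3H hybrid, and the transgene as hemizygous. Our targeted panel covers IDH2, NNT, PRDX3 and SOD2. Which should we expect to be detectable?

Thank you for including the datasheet. One of your four predictions turns on a strain-specific mutation, and this line has more than one strain in its past. Breeders select for the transgene, while unlinked genes pass down unobserved. A line can thus acquire an inbred name without acquiring every allele associated with it.

IDH2, PRDX3 and SOD2 should be detectable regardless. Pure C57BL/6J lacks full-length NNT, but C3H has a functional gene. If we marked NNT as expected absent and that copy had survived, we might dismiss real peptides as carryover, or you might conclude that samples had been swapped.

We do not know that it has survived in your line. We ask because K18-hACE2 mice sourced from Jackson can express the very exon that their C57BL/6J label says is missing, probably a legacy of their mixed founding stock. Buying directly does not settle the genotype.

For now, either NNT result is plausible. Please take a tail sample from each of the ten mice, run a PCR that identifies both the deleted and intact alleles, and put the result in its own column on the submission form. We will then expect full-length NNT in animals with at least one intact copy, and none in those with two deleted copies.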